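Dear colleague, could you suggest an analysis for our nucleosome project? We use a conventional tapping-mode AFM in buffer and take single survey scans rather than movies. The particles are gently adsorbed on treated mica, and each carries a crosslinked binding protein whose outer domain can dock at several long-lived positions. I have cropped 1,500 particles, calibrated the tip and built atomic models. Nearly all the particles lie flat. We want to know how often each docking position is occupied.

The natural first attempt is to score each crop against still images of your models. I would not rely on it, because gently adsorbed particles can shift between passes of the tip. The score then rewards fitting a frayed rim at the expense of your domain, even with a calibrated tip and flat particles.

Here is my plan. First, run molecular dynamics across the docking positions and group the snapshots into states. Next, and most importantly, build synthetic scans one line at a time, displacing and rotating the particle afresh from its initial pose for each line. Keep a motion-free partner for every scan. Increase the jitter until it covers your most frayed crops, since too little is the greater risk.

Train a joint classifier and denoiser on a million or more pairs, allowing a few GPU-days. Let it label your centered, background-zeroed crops. Fit orientation last, using just the labeled state's central structure and the cleaned image.

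Evidence for this comes largely from high-speed AFM simulations. Test distorted scans from unused trajectories at your own settings, and merge any positions that get confused.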